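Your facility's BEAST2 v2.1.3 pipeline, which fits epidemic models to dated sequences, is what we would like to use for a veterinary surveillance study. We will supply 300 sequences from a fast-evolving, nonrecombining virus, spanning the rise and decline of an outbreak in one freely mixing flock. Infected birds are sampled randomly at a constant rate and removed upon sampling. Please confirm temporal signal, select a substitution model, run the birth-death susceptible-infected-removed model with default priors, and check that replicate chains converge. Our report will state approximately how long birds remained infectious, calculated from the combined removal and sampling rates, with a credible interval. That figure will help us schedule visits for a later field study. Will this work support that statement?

The infectious period here is the reciprocal of the removal rate plus the sampling rate, so what matters is whether the data determine that sum. With constant rates, a birth-death tree identifies only two combinations of transmission, removal and sampling, which would leave the answer leaning on priors. These sequences, however, cover both rise and decline. Constant random sampling makes their dates trace prevalence. Early growth reflects transmission minus total loss, and as susceptible birds run out, the decline increasingly reflects loss alone. The curve and branching times together therefore constrain the sum, even if its components remain uncertain.

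Default priors still carry some information, and the model approximates the epidemic trajectory. I would worry about that when estimating the susceptible population or the per-contact transmission coefficient, because one can rise as the other falls with little change in fit. Neither is being reported. For total loss, 300 dated samples across the outbreak should outweigh a broad prior, though results differ between labs on which parameters this model recovers well under default priors.

The tree will also be imperfectly resolved, since even a fast-evolving virus can pass between birds without mutating. But temporal signal is being checked, the sampling dates are known regardless, and the analysis averages over plausible trees. That uncertainty should mainly widen the credible interval, while replicate chains test whether it has been explored properly.

Finally, sampling cuts some infections short. If a tenth of infections ended that way, the combined rate would give a duration ten percent below the undisturbed one. Yet the statement concerns how long birds actually remained infectious in this flock, for which the combined rate is correct. A modest proportional difference would also shift a visit schedule only by the same proportion, with nothing to compound it.

Yes, I am reasonably confident that this work will support an approximate infectious period with a credible interval. The flock and sampling scheme match the model, and the requested quantity is one these data can inform. Go ahead as planned.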